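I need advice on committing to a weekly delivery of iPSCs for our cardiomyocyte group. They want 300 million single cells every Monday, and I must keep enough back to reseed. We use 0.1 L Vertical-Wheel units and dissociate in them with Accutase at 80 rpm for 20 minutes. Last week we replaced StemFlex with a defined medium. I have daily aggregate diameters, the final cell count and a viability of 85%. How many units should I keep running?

A cell counter reports viability only for the cells that reach it. Anything lysed during harvest or held in strands of DNA is left out, so 85% is compatible with losing well over half your culture. A medium change can bring on such losses under previously safe stirring conditions, and diameters will not warn you. Your delivery promise therefore depends on measuring recovery.

1. Run a sacrificial unit in the defined medium next to a StemFlex unit.
2. Just before harvest, suspend all aggregates at roughly 40–60 rpm and collect 3 mL. Record the volume still in the unit as V.
3. Pellet the aliquot, add 1 mL Accutase and hold it at 37°C for 20 minutes. Flick it every five minutes and pipette it apart only when time is up. Take three counts and call one third of their mean C.
4. Dissociate the rest in the unit. Watch for slimy strands, persistent aggregates or liquid that fails to turn evenly turbid. Multiply the resulting cells/mL by the resuspension volume to get H.
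5. Calculate harvest efficiency as 100% × H / (C × V). Do this at every harvest, with a lower limit drawn from StemFlex replicates.

Follow up a low value even if you could fill Monday's order. Both portions spent equally long in enzyme, so a wide gap implicates the stirring more than the digestion time. Test a slower wheel, gentle dissociation in separate tubes, and several doses of Pluronic during expansion. These are untried options based on a shear hypothesis, so supply your colleagues from StemFlex until one succeeds.

Commit once efficiency, fold expansion and morphology persist through at least three serial vessel passages with the final harvest method, and log cumulative expansion follows a straight line over time. Then subtract each unit's reseeding needs from its viable harvest, divide 300 million by that surplus, round up and allow spare capacity.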